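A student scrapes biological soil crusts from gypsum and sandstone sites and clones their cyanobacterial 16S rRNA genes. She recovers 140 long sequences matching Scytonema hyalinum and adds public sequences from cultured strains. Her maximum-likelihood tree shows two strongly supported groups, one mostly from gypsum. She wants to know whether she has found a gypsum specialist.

**1. What else could produce the two groups?**

This cyanobacterium can carry divergent 16S copies, and each clone samples one. The groups could be copy types recovered unevenly from the two soils. If copies from one strain fall in both, the split cannot indicate different organisms, whatever its bootstrap support.

**2. How should she prepare a fair comparison?**

She should align her data with individual copies from complete genomes or cloned isolates and find recurring blocks that distinguish copies within strains. Those positions let her type every clone and public sequence, setting ambiguous ones aside. She then realigns one type at a time with outgroups and counts the losses from each soil.

**3. What would then support specialization?**

A gypsum clade should survive in the strict consensus of maximum-likelihood, parsimony and Bayesian trees, ideally with members from several sites. Filtering alone is insufficient because methods may still disagree on many splits. Even agreement cannot exclude shared bias, and fine distinctions may require genomes.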